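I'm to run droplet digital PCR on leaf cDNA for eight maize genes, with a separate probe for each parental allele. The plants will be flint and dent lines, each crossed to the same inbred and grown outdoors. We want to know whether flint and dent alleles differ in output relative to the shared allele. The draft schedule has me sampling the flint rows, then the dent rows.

Precise droplet counts won't rescue that schedule. In hybrid maize leaves outdoors, allelic ratios at hundreds of genes vary with sampling order within about 90 minutes. That's a small minority, but my eight could include some, and a shift would look like a flint–dent difference. Nobody has settled whether time or location drives it, so I need to balance both. I'll ask for neighbouring flint–dent pairs in randomised blocks, sample along the rows, log order and position, and fit each log ratio on group, block and order. The draft would give a confounded contrast, so I'm replacing it.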